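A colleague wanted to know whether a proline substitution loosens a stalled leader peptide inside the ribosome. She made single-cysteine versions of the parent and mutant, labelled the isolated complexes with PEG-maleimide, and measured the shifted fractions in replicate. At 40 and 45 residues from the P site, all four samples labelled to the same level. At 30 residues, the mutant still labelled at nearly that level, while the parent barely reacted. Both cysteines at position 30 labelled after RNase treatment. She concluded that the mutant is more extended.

Her reading is sound. Comparing raw fractions misleads when constructs level off at different labelling values outside the tunnel, because a weak signal may then reflect a low ceiling instead of burial. Here, positions 40 and 45 show that parent and mutant share one plateau. Dividing by it would rescale both equally and leave the comparison unchanged.

She can compare shifted/(shifted + unshifted) directly at position 30. That residue is protected in the parent and exposed in the mutant, so fewer mutant residues fit inside the tunnel. She should report the mutant as more extended.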